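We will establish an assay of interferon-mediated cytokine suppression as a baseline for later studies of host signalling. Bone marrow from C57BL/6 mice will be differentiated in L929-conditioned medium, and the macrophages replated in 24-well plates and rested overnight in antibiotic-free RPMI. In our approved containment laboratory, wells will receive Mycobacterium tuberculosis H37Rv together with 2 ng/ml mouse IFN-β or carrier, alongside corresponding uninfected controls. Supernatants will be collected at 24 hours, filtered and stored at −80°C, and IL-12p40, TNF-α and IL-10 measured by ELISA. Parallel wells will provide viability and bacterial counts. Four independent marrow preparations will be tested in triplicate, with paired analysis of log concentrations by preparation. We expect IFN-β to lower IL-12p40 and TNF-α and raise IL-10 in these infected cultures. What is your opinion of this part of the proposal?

Each ELISA reports the cytokine that accumulated over 24 hours and survived filtration and storage. We should therefore consider whether the expected pattern could appear even if IFN-β did nothing to cytokine regulation.

Cell death is the strongest alternative, because type I interferon can promote the death of infected macrophages, and fewer cells would make less IL-12p40 and TNF-α. The parallel viability wells address that, and a simultaneous rise in IL-10 would be hard to explain by cell loss alone. A changed bacterial load could also alter the stimulus, but we are counting bacteria, and the antibiotic-free rest limits drug carryover. Uninfected wells will show whether the interferon preparation induces cytokines by itself.

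Next, could a real effect be concealed? L929-conditioned medium may expose macrophages to some interferon during differentiation, and H37Rv induces endogenous IFN-β. However, replating and resting remove most of the conditioned medium, and both arms share that history. The endogenous response takes hours to build, whereas 2 ng/ml, roughly hundreds to a few thousand units per millilitre, provides a substantial signal from the start. Our comparison measures the effect of added interferon above that background, which suits the purpose.

As for the samples, filters can adsorb protein, but identical handling should give similar losses in both arms and is unlikely to push cytokines in opposite directions. IL-10 may be near the detection limit with infection alone, which would blur the fold change while leaving a clear rise visible. The p40 assay can detect free subunit and IL-23 as well as IL-12, but our prediction concerns p40 itself. Induced IL-10 may also cause part of the suppression, which would still be an effect of interferon.

I would go ahead as proposed. The predicted directions are biologically reasonable, although the TNF-α decrease may be modest because its secretion starts early. I am fairly confident that the existing controls leave little risk of a misleading baseline.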